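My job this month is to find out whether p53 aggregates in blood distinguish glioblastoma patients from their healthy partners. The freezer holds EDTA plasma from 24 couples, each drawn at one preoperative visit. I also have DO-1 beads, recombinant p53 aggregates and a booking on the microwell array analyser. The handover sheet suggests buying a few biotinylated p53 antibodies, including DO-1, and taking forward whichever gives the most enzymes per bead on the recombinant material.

What would that screen tell me? DO-1 would probably come top, but I would learn nothing about what it sees in healthy blood. A DO-1 sandwich needs just two copies of the epitope, which ordinary p53 dimers and tetramers supply. I can't assume they fall apart in plasma, so the partners could read nearly as high as the patients.

I want a detector that ignores folded protein. I'll order biotinylated PAb240, whose site stays buried until p53 unfolds, and leave DO-1 on the beads.

My first run will split plasma from twelve couples between the two detectors. Each well gets 20 µL sonicated plasma and 80 µL diluent, with detector at 0.3 µg/mL after capture and washing. I'll judge by ROC area and by how close the partners lie to the blank. Losing most of the raw signal is acceptable if separation improves.

The other twelve couples can then test my choice. Since PAb240 could also pick up unfolded monomers, I'll need super-resolution images of the captured material before claiming aggregates.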